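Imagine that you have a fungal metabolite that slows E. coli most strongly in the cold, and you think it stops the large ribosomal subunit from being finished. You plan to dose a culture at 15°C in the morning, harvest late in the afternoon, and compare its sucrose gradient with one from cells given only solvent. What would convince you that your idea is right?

The usual answer is a new 40S peak, but a cell-wall drug can give you that too. Vancomycin does after about one untreated doubling at this temperature. The evidence is narrow, and nobody knows what that particle is.

So add a vancomycin flask, equally far above its minimum inhibitory concentration, and sample all your flasks early and late. Look for untrimmed 23S rRNA and missing late proteins in your particle. Label it, remove the drug, and see whether it matures. Vancomycin's particle might pass those tests too, so keep saying "candidate" until your controls agree as well.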